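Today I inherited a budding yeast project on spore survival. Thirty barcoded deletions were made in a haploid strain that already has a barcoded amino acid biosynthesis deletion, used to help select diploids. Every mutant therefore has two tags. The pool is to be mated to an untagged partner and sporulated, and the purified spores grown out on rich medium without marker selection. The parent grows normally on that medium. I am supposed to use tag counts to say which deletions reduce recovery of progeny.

I could simply compare final and starting counts, but that assumes the shared deletion does nothing after mating. Ordinary growth tells me little about spore maturation or germination. Rodent malaria crosses have this weakness: a Δmap2 background looks neutral in blood, yet its barcode becomes scarcer and erratic in mosquitoes, making Δhap2 preferable. That evidence is slim and says nothing about my strain, so I need my own check.

1. I'll pilot the whole procedure in four replicates, sampling the haploid pool, diploids, purified spores and outgrowth. First I must clear out any parent cells lacking a target tag.

2. In every sample, I'll calculate B/(B + T), where B is background reads and T is all target reads. Both tags should pass to half the spores, so I expect 50% throughout. The starting replicates will set my standard for scatter.

3. If the share falls or turns erratic after mating, I'll change the background and pilot again, treating any hits so far as provisional. This is the decision that matters most. Losing whole asci would remove both tags equally, whereas poorer recovery of spores carrying the background deletion would lower its share. For unlinked loci and relative success v, I would get 2v/(1 + 3v). Halving their success gives 40%, so I shouldn't dismiss a modest dip as bad sequencing.

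4. With a sound parent, I'll keep passages few, carry plenty of spores forward and distrust targets starting below about 1%. I'll compare each target's fraction of T with its fraction in the matching input. Leaving B out prevents a shrinking background from lifting every target, although it cannot undo interactions between deletions.

5. I'll check that known germination mutants drop, grow the same deletions in a wild-type background to look for growth interactions, and retest hits individually.

My report must also say that the partner's intact allele can supply the product in the diploid, so a steady tag does not clear a gene of a role in making spores.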